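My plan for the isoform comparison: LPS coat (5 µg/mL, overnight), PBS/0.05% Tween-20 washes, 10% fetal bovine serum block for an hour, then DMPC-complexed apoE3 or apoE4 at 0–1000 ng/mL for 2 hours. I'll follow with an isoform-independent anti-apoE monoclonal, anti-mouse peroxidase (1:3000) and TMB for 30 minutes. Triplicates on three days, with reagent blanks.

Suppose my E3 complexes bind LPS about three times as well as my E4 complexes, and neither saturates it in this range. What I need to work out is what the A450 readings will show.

Your apoE complex arrives at a surface already exposed to detergent and serum, so I'd first consider whether it still finds LPS. Tween can remove loosely adsorbed LPS, and serum proteins can mask some. Nearly complete loss would flatten both curves, but partial loss is likelier and reduces both signals together. Later washes may strip DMPC, but your antibody detects the retained protein.

During its two hours, apoE could also stick to the plastic or block, as could the antibodies afterwards. Lipid already covers much of apoE's hydrophobic surface, and with serum blocking and Tween washes, this should be modest at no more than roughly 30 nM. Background would have to rival the E4 signal to pull threefold down to twofold. Your zero-apoE wells reveal antibody sticking, while blocked wells without LPS would measure apoE sticking, which reagent blanks cannot.

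You should see A450 rise roughly linearly with concentration for both isoforms, without a binding plateau. After background subtraction, E3 should have about three times the slope of E4, so an E4 reading of 0.3 would correspond to about 0.9 for E3. Raw ratios will be somewhat smaller, and the ratio holds only while the TMB signal remains in its linear range.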